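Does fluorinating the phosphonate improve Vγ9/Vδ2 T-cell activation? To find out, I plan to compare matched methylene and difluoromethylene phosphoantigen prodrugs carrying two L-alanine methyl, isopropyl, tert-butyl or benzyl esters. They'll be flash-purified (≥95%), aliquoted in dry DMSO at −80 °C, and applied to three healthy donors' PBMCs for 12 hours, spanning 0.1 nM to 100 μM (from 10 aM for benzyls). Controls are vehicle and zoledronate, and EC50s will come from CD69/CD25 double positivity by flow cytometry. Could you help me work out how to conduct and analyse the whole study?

Once diluted, your prodrug must survive the medium, enter a cell and be unmasked before it can bind BTN3A1. Serum esterases can intercept it, and fluorination may alter its stability. Making dilutions just before dosing and using one heat-inactivated serum lot should limit this, and LC-MS at 0 and 12 hours will show whether paired compounds decay differently. Your EC50s will describe the whole prodrug, including delivery.

Responding T cells begin internalising their receptor and raise CD69 within hours, with CD25 following later. Twelve hours should capture a usable, though submaximal, response. Receptor loss usually dims the population without erasing it, so gate generously and check Vδ2 recovery and viability, especially at high doses where cells may kill one another.

At the other extreme, 10 aM supplies only about 1,200 molecules to a 200 µl well, far fewer than there are cells. That makes a harmless baseline, but activation there would suggest carryover of the greasy benzyl compounds. Change tips at every dilution and intersperse vehicle wells.

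With those precautions, your design should answer the question. Rest the PBMCs, retain the monocytes that zoledronate depends on, and seed about 500,000 cells per well with constant DMSO, ideally 0.1%. Run each matched pair together, using a tenfold pilot series followed by threefold steps around the transition, and extend below 0.1 nM wherever the baseline is missing. Stain cold for viability, CD3, Vδ2, CD69 and CD25, setting gates with fluorescence-minus-one controls and using αβ T cells as a specificity check. Zoledronate acts indirectly and may look weak this early. Fit four-parameter curves per donor, excluding toxic doses, and report maxima alongside EC50s. For each ester, calculate the within-donor methylene-to-difluoromethylene EC50 ratio and its geometric mean. Ratios consistently above one mean that fluorination improves potency.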